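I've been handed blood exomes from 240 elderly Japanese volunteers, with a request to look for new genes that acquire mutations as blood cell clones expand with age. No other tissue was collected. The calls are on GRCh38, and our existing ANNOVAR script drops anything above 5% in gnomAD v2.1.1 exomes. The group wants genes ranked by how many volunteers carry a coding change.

Any inherited allele that slips through in most volunteers will top this ranking. A frequency of 5% is easy to estimate, but that only helps if the allele has an entry, and the old release on GRCh38 lacks some very common ones.

So the release comes first. I'll normalize the calls and annotate with current East Asian frequencies, leaving missing values as missing. Then I'll drop anything above 5% in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Japanese panel.

Updating the exomes could remove tens of percent more variants, with smaller gains from the other sources. That expectation rests on limited tumor evidence, so I'll run both releases on identical calls and calculate 100 × (new removed − old removed) / old removed.

I also need to review the removals, including quality flags and allele numbers, because real mutations could be among them. Recurrent survivors get checked against a second Japanese resource. If over half of a variant's carriers have allele fractions of 40–60%, I'll mark it as possibly inherited and request non-blood tissue.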